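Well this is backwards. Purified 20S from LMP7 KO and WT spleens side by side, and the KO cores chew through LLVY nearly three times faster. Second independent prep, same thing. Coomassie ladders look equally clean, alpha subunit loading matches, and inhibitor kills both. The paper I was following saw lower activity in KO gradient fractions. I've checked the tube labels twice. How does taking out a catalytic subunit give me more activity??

You've swapped a subunit rather than lost one: KO cores incorporate constitutive β5, which cleaves LLVY well, so your increase is plausible. Losing LMP7 can raise, lower or preserve cleavage in different labs and preparations, and the reason is unknown. Purified 20S rates depend heavily on gate opening, so your KO cores may be more open or respond differently to your buffer, especially if it contains SDS. Unequal PA28 carryover is also possible, and it hides among the core bands on Coomassie. Gradient fractions may retain different regulators, so check the direction in your own WT and KO lysates or fractions.

Run both preps with no activator, 0.01 to 0.03% SDS and, separately, excess PA28. Blot for β5 and PA28α, plus LMP7, since LLVY can't confirm the knockout. If activation closes the gap, it's likely gating or carryover. If the gap persists, titrate LLVY from 10 to 200 µM and count active sites with an activity-based probe, to separate faster catalysis from a less active WT prep.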